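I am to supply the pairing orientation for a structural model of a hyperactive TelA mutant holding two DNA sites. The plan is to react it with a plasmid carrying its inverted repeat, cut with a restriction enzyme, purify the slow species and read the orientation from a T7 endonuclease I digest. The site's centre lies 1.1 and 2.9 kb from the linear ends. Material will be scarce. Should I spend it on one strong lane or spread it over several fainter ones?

I should spread it over several lanes. T7 endonuclease I can cut junctions made by these mutants mainly into single arms, and even a bright lane of single arms would tell the modellers nothing about orientation.

I need to predict both patterns. Single arms would run at 1.1 and 2.9 kb, and two-arm products at 2.2, 4.0 and 5.8 kb.

I will digest portions with 3, 0.3 and 0.03 units at 30 °C, sampling at about 0.5, 2 and 10 minutes for a native agarose gel. Beside them go junction without nuclease and unreacted linear DNA with nuclease. I must also confirm that the mutant does not perform ordinary telomere resolution, which gives arm-length pieces too.

If two-arm products come before single arms, a milder digest is my first thing to try, though it may not work. Clear 2.2 and 5.8 kb bands with clean controls would show that like arms were joined. If controls are clean and single arms dominate while some junction is still uncut, I will accept the junction and get the model's orientation another way.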